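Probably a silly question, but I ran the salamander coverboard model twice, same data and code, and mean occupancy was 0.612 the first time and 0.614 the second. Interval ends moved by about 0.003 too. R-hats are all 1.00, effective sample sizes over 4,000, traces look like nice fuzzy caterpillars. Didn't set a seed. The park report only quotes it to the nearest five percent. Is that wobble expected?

Yes, that is expected, and nothing is wrong. MCMC draws a different random sample from the posterior each time, so the summaries wobble slightly. The Monte Carlo error of a mean is the posterior standard deviation divided by the square root of the effective sample size. If your standard deviation is around 0.06, that gives about 0.001 per run, so a gap of 0.002 is ordinary. Interval ends move a little more because there are fewer draws in the tails.

Your diagnostics are good and both results round to 60%, so there is no need for longer chains. Quote that with its credible interval from either run, and save the fitted object so the text and figures all use the same draws. For exactly repeatable numbers in future, set a seed through your fitting package, since some samplers, including JAGS, have their own random number generators.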